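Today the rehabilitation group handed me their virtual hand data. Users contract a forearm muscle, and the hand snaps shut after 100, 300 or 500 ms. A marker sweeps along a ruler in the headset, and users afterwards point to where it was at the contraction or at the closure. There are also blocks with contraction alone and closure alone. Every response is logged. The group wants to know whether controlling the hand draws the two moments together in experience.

The ruler leaves users with two positions in memory, just as a clock would. If they point to the wrong one on a fraction p of trials, each mean moves inward by p(d + bO − bA), where d is the delay and bA and bO are the baseline mean errors. A 4% rate would give about 20 ms at our longest delay. Averages therefore cannot answer the question, and I need each user's distributions.

1. I will convert positions to times from the contraction, retaining responses near the other event. Cutting them could discard intermittent binding and still miss confusions.

2. Using baseline variances vA and vO, I will fix A ~ Normal(bA, vA) and O ~ Normal(d + bO, vO). These densities, fA and fO, are the null.

3. My confusion model will give contraction reports the density (1 − p)fA + p·fO and closure reports (1 − p)fO + p·fA.

4. For causal inference, I will draw about 100,000 pairs to approximate the likelihoods. I need D = O − A − μ, V = vA + vO + s², and the Normal(0, V) density L at D. The probability of a causal link is q = cL/[cL + (1 − c)/T], with c free, s = 10 ms and T = 250 ms. I will start at μ = 0, then try freeing it, since we have several delays.

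5. The integrated times are A + D·vA/V and O − D·vO/V. Probability matching chooses them over the raw signals with probability q. Model averaging gives them weight q and the raw signals the remainder.

6. I will compare maximum-likelihood fits by AIC for each user, with differences under about 2.5 tied. I don't know how well these models separate with a ruler, so I will simulate our delays and trial counts to test model and parameter recovery.

I am committing now to reporting p, each model's tally of users, and group results with and without those favoring confusion. That fit would not prove they have no binding.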